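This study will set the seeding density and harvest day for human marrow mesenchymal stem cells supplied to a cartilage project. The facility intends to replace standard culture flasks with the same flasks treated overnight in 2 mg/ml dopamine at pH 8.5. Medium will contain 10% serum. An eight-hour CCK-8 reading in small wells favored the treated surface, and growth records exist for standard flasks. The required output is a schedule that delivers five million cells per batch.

The yield forecast will use a growth rate measured on each surface. Multiplying historical yields by the eight-hour advantage would probably overestimate the harvest. Polydopamine alone can capture more cells initially and then slow their division through contact, so the total signal slips below that of standard plastic over 24–72 hours. The cells keep multiplying and remain similarly active, but there are fewer of them. Serum does not substitute for a grafted protein layer. Because published findings conflict, a pilot will establish whether this deficit appears here and how large it is.

1. Uncoated and polydopamine-only wells will receive at most 4,000 cells each in 96-well plates, or fewer if the run is extended. Any collagen-grafted surface will form its own group. A dilute, brief coating will also be tested, since it may have no detectable effect.
2. CCK-8 will be read at 8, 24, 48 and 72 hours, blank-corrected and divided by the time-matched uncoated value.
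3. Parallel wells will provide DNA-based counts. Reduced total signal with unchanged signal per cell will be interpreted as fewer cells, and EdU labeling will test for slower division.
4. Attachment will be measured separately as the fraction retained after inverted centrifugation at 900 g for 10 minutes.
5. Artifact checks will comprise reagent and colored product on cell-free coatings, an ATP assay, and free particles on cells. Harmless particles will not rule out a contact effect.
6. Over the exponential phase, doubling time will equal elapsed time × ln 2 / ln(final count / initial count).
7. Time to harvest after the 24-hour count will equal doubling time × log2(5,000,000 / cells per batch at 24 hours), with enough flask area to avoid confluence.

One full-size batch will verify the schedule. If treated flasks reach the target later, the facility will allow more time, seed more cells or keep standard flasks.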